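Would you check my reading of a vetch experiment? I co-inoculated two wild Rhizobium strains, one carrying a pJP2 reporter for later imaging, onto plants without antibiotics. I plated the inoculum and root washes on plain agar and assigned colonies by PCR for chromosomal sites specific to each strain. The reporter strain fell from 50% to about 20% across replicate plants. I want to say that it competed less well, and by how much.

Your reading holds. Plasmid loss creates a false decline when strains are recognised by the plasmid's resistance or stain. You recovered colonies without selection and identified them by their chromosomes, so each was assigned correctly whether or not it kept the reporter.

Calculate [p/(1−p)]/[p₀/(1−p₀)] for each plant, where p₀ and p are the starting and final shares. Your overall figures give 0.25, a fourfold disadvantage. Put a confidence interval on the mean log index, and report that this strain, as tagged, colonised vetch less competitively.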